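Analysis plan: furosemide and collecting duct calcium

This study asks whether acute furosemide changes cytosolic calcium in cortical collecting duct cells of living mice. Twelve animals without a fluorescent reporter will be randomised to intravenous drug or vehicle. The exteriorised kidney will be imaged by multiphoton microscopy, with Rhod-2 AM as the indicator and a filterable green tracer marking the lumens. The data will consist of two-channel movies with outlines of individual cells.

Eligibility depends first on loading. Dye will be delivered by distal tubular or adjacent interstitial micropuncture, starting at 100–200 µM with 30 minutes for de-esterification. Subcapsular delivery leaves collecting ducts nearly dye-free despite sulfinpyrazone and would produce false negatives. Because that evidence is qualitative, a pilot will verify loading, along with signal stability throughout the recording period.

We will analyse only branching, cobblestone ducts with preserved flow and cytoplasm clearly brighter than in uninjected regions. Damaged or punctately stained cells will be excluded.

Each cell will contribute four minutes before and four after injection, sampled at 1 Hz. Background-subtracted fluorescence will be divided by its baseline value between peaks. Spontaneous peaks of around threefold are expected, so a peak after dosing will not itself count as a response. The outcomes will be changes in mean F/F₀ and peak frequency, averaged within each mouse and compared between arms.

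Luminal diameter will be reported alongside, because increased flow could raise calcium indirectly. Cells will be classed as unresponsive only if they react to a final local ATP application. The responding fraction will not be an endpoint, as loading is probably uneven.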